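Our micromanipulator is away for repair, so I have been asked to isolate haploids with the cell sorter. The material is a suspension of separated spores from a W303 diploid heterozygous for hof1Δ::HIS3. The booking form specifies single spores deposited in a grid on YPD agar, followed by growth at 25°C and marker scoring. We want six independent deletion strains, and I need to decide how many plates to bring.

The agar under the sorter is YPD, and W303 hof1Δ spores die on it at 25°C whether a needle or a droplet puts them there. More plates would just give me more wild type. Without tetrads, I wouldn't even see the telltale pairs of missing sisters.

Most of these mutants can grow at that temperature on synthetic glucose medium, so I will sort directly onto synthetic complete agar. It must include adenine, histidine, leucine, tryptophan and uracil, which also lets wild-type spores grow as controls. I'll hold the plates at 25°C or just below and inspect them from about day four to day seven, taking care to include small colonies.

After confirming which colonies are haploid, I'll divide the His-positive count by the His-negative count. A value near one means recovery is good, and a few dozen colonies should then supply my six strains.

Scoring, restreaking and growth for freezing must also use synthetic medium at 25°C. I'll freeze typical small isolates promptly, since unusually vigorous ones may have adapted or gained suppressors.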